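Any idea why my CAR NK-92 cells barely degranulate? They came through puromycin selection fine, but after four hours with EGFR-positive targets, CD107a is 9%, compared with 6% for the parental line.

My first suspicion is that few of the cells have CAR on their surface. Puromycin resistance can take very little expression, especially if it runs from a separate promoter. Stain with labeled EGFR ectodomain or an antibody to the CAR's tag or linker, using parental cells as the negative. If only a minority are positive, sort them. If none are, sequence the construct and check the promoter, since CMV often performs poorly in these cells and EF1 alpha or SFFV is safer.

Next comes the assay itself. CD107a is quickly internalized again, so the antibody needs to be present from the start. Use 100,000 NK cells with targets at 1:1 or 1:2, because excess effectors leave most cells unstimulated. Spin briefly in a round-bottom plate, add about 2 µM monensin after the first hour, and gate on live CD56-positive cells.

The cells may also be sluggish after selection. Give them a week without puromycin in 100 to 200 IU/mL IL-2, feed them the day before the assay, and test for mycoplasma. Check EGFR on the targets as you actually harvest them, too, and switch to gentler detachment if it is low.

One plate should separate these causes. Run parental and CAR cells alone, with PMA (50 ng/mL) plus ionomycin (1 µg/mL), with K562, with your targets, and with an EGFR-high line such as MDA-MB-468. A weak PMA response points to staining or cell health. A good PMA response with little against K562 suggests coculture conditions or tired cells. If K562 works but neither EGFR line does, the CAR is at fault, whereas failure against only your targets suggests low antigen or inhibitory ligands.

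Run a four-hour killing assay alongside at 1:1, 5:1 and 10:1, since NK-92 can kill well with modest CD107a shifts. If a well-expressed CAR fails both readouts, compare it with a cetuximab-based CD28/CD3 zeta construct.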